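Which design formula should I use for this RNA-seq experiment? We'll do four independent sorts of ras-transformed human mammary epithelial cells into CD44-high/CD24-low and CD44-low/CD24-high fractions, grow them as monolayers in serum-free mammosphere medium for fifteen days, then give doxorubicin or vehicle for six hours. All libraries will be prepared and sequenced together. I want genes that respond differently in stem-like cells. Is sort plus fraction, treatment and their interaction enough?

Best answer: Library batch effects would be the standard objection, but you're processing everything together. What the formula can't check is a label assigned two weeks before sampling, with only an enrichment medium to keep it accurate. Differential survival can enrich a state without stabilising it, and what works for floating cells may not carry over to attached ones.

Your "fraction" term is that label. In mammosphere medium, adherent stem-like cells can generate epithelial CD44-low/CD24-high descendants by day 14, and sorted non-stem cells may not survive. Without them you can't estimate the interaction. Even if you rescue some RNA, mixing in the stem-like arm would tend to shrink real differences, so you'd wrongly call the responses similar.

Keep the formula and change the expansion. Use DMEM:F12 (1:1), 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone, in which both attached fractions can remain distinct for about a month. The reason isn't established and not every lab sees the same thing, so run CD44/CD24 flow weekly and on a sister well at harvest. Confirm each sample's identity that way before making its library.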